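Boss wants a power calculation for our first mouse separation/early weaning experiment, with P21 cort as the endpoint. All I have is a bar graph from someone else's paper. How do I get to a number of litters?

First check that the paper's weaning diet matches yours. Low-protein recovery gel alone can raise P21 cort, possibly through malnutrition, while moistened chow may give no rise, so even a discounted effect won't transfer. If the diet differs or isn't stated, pilot several litters per group, and reconsider diet or endpoint if the difference is near zero.

If it matches, plan on roughly 10 to 12 litters per group, then check that against the graph.

- Extract means and error bars with WebPlotDigitizer. For SEM bars, SD = SEM × √n.
- If n was pups, convert to the SD of litter means by multiplying by √(ICC + (1 − ICC)/pups per litter). Assuming a within-litter correlation (ICC) of 0.3 and four pups, that's about 0.7.
- Divide the smallest worthwhile difference by that SD to get d. Two-thirds of the published difference is a sensible guess, since published effects run high.
- In G*Power, choose a two-tailed unpaired t-test, alpha 0.05 and 80% power. For d of 1.5, 1.2 or 1.0, you need about 9, 12 or 17 litters per group.

Show your boss that range, and add 20% for lost litters.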